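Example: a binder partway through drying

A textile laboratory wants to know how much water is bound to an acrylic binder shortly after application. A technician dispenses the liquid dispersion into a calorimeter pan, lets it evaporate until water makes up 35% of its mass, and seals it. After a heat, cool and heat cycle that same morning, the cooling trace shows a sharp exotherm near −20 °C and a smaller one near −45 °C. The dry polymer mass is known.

This trace can be analyzed as it stands. A week of immersion is needed when water must enter a previously dried film, where prompt scanning understates bound water. This binder has never been dry, so the water is already in place.

Divide each peak's heat by a stated crystallization enthalpy. The warmer peak gives free water, and the colder gives freezing bound water. Total water less free water is total bound water, and deducting the freezing part leaves the nonfreezing part. Report each per gram of polymer for this stage of drying.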